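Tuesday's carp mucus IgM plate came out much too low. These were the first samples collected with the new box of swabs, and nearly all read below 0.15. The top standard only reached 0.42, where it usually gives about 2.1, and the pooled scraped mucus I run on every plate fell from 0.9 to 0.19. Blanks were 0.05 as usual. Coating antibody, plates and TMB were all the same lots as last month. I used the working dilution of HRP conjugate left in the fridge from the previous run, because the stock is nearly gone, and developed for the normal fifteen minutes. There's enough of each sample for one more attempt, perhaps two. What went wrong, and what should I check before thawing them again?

The stored working dilution of HRP conjugate is almost certainly the culprit. Dilute conjugate loses activity in the fridge through adsorption, denaturation and microbial growth. Your top standard and scraped pool both fell to about a fifth of normal, and neither touched the new swabs, so the swabs can't explain that failure.

Leave the samples frozen and run a few strips with only blanks, the top standard and the pool, comparing freshly diluted conjugate with the old dilution, if any remains. This takes very little stock. If fresh conjugate restores about 2.1 and 0.9, you have your answer. For a quicker hint, add a few microlitres of each dilution to TMB, which should turn blue rapidly, although this tests only the enzyme and not antibody binding.

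If both are weak, try fresh TMB, since a bottle can deteriorate within a good lot, and check that no buffer contains azide, which inhibits HRP. Then remake the coating and wash buffers, recoat, and confirm the reader is at 450 nm for acid-stopped TMB. If it still fails, suspect the conjugate stock, or any separate detection antibody.

The swabs remain untested, though, and the failed plate could be hiding poor recovery. Some absorbents, including cotton, can retain mucus IgM, so check whether the material or brand changed. On the same test run, put some pool through a new swab, and an old one if available, using your normal extraction, and compare with pool diluted equally. Include a buffer-only swab extract spiked with standard to reveal interference. Your readings of under 0.15 might correspond to anything up to about 0.6 on a good plate, so the samples may be fine. If recovery is poor, run them less diluted, avoid comparing them directly with earlier collections and test another material, such as medical wipes, before collecting more.

Make sure you have enough stock for the full repeat, and if not, order and titrate more first. Once the controls pass, thaw the samples on ice, set aside a reserve aliquot and use conjugate diluted that day. Don't rescale Tuesday's values, as they're too close to the blank.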